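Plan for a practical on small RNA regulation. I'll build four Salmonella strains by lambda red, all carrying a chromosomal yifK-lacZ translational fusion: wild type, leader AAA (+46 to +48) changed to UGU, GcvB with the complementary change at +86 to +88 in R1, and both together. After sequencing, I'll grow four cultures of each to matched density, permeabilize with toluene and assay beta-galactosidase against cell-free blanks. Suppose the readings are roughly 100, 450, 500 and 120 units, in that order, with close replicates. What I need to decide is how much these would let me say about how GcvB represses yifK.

These readings would be strong evidence that GcvB represses yifK by pairing directly with its leader, with R1 positions +86 to +88 contacting leader positions +46 to +48.

Either mutation alone raises expression about 4.5- to 5-fold, as expected if it breaks the duplex. Together they bring it back to 120 units, close to the wild-type 100, as expected if the new bases pair with each other.

Taken alone, the 500 could mean that the substitution leaves GcvB misfolded or unstable. However, the double mutant carries that same GcvB and represses almost fully. An inactive RNA would have left that strain at roughly 450 to 500 units, so the rescue rules this explanation out. It likewise shows that the altered leader can still be repressed when given a matching partner.

The class can therefore conclude that repression, roughly fivefold under these conditions, depends on complementarity at this site. Because a translational fusion reports both translation and mRNA abundance, the conclusion covers target recognition, leaving open whether pairing mainly blocks initiation or speeds decay.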